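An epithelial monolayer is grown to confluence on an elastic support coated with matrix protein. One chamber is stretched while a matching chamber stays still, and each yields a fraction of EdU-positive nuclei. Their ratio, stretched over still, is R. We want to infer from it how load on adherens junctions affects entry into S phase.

Strain reaches junctions through matrix attachments, which can activate focal adhesion kinase (FAK) even when scarcely visible. Suppose FAK multiplies proliferation by F and junctions multiply it by J. Then R ≈ F × J, so R near one cannot exclude J below one.

Inhibiting FAK in both chambers, before and throughout stretch, makes F ≈ 1, leaving R ≈ J. Knocking down α-catenin under that same inhibition should then return R toward one.

This model is simplified, and support varies among labs. Check F's premise by staining phospho-FAK with and without stretch and inhibitor, and measure J's direction in your cells.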